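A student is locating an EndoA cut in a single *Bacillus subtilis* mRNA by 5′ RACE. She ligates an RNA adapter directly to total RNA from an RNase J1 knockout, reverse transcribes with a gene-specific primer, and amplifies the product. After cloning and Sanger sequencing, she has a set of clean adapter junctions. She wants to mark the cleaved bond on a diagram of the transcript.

Most people would draw the arrow at the commonest junction. Following the molecule through the assay shows why that probably misplaces it.

EndoA produces a 5′-hydroxyl on the first downstream nucleotide, +1. Ligase requires a monophosphate, so that molecule yields no clone. In this knockout, an unidentified activity removes +1 and +2, leaving a monophosphate on +3. Only then can the adapter attach. The selection occurs at ligation, so Sanger reads inherit the same displacement as deep sequencing:

**Expected first junction = original 5′ end + 2 nt.**

She should provisionally move the arrow two nucleotides upstream of the earliest recurring junction in the cluster and look for EndoA's recognition motif. Later junctions may reflect repeated trimming.

To check this particular site, she should repeat the RACE using circularized cDNA or kinase-treated RNA, either of which should reveal +1. The upstream fragment, mapped after dephosphorylation in a strain without the four known 3′ exonucleases, should end immediately before it. Deleting EndoA should eliminate both original and shifted junctions.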